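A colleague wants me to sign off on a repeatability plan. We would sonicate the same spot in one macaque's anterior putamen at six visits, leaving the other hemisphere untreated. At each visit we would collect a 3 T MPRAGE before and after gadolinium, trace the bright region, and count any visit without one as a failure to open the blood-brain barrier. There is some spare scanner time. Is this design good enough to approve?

The rule for failure bothers me. Openings in this part of the macaque brain can be difficult to see on post-contrast MPRAGE, so we could blame the ultrasound for something the scan missed. Those openings can show as discrete bright foci on T1-SPACE, the T1-weighted 3D turbo spin echo with variable flip angles. Whether that comes from dark flowing blood or greater sensitivity to weak leakage is unresolved.

I'd spend the spare time on SPACE, with TR 700 ms, TE 6.4 ms and 0.5 mm isotropic voxels. Because the evidence is thin and laboratories don't all agree, our first four visits should double as a check. Both sequences need matching resolution, similar duration and alternating order, with a fixed wait after injection. I'll compare contrast-to-noise against the mirror site, blinded tracings and spurious foci in the untreated hemisphere, viewing three planes to catch slow veins.

I'll approve the plan with that amendment. We will trace on SPACE if it does better both first and second, and otherwise retain MPRAGE with subtraction and vessel masks as needed.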